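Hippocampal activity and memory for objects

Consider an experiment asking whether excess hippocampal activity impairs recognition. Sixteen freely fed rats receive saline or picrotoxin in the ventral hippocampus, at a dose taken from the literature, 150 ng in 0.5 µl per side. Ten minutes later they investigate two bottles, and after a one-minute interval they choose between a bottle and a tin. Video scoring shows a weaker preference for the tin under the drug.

Begin by examining every recording for wet dog shakes, facial twitching, wild running, clonic movements and loss of posture. Although described as subconvulsive, this dose can produce seizure-related signs in most rats without aversive stress. They emerge within about 5–30 minutes, just when the task is running. Even 100 ng may cause them.

Next, compare sample exploration and line crossings between treatments. A rat that spent less time at the bottles had less opportunity to learn them, which a preference score alone conceals.

Exclude animals with convulsions or under 5 seconds of exploration in either phase, but report signs for all. Compare (novel − familiar)/(novel + familiar) between treatments, and ask whether the deficit follows the remaining mild signs or poor sampling. Unless it persists without them, report impaired novelty preference and name both confounds.

The brief interval does not make the hippocampus irrelevant, since dorsal inactivation can impair performance at one minute. The evidence comes largely from one laboratory and is mixed elsewhere, so pilot your doses and include counterbalanced muscimol inactivation.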